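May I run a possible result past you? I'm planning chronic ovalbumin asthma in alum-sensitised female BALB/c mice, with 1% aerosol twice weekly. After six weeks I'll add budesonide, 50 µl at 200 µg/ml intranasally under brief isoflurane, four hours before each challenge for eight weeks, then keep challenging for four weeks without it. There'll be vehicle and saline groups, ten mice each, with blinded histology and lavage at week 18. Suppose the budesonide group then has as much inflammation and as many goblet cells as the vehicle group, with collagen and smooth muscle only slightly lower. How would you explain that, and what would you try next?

The obvious reading is that budesonide's benefit wore off. By week 18, sensitised mice have had about eight further challenges without treatment. Steroids suppress the response without erasing allergic memory, and eosinophils and goblet cells can return within days to a couple of weeks. Collagen and smooth muscle change more slowly, so a small residual difference would fit partial protection during treatment, with remodelling both before and after it.

That reading would fail if too little drug ever reached the lungs. But 50 µl at 200 µg/ml is 10 µg, roughly 0.5 mg/kg, a substantial dose of a potent steroid for a mouse. That volume under isoflurane is readily aspirated into the lower airways, and even if only a third arrived, you would deliver about 3 µg locally, timed to act during each challenge. Underdosing is therefore unlikely, and you don't need it to explain inflammation a month after the last dose.

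Next I'd collect budesonide and vehicle groups at week 14 to measure the benefit before withdrawal, and add an arm treated through week 18. A week 6 group would show whether treatment reverses existing remodelling or only slows it. I'd expect less inflammation and mucus in mice still on treatment, with smaller structural gains.

Relapse under continued allergen exposure is the explanation I'd go with, and the result would give you no reason to call the model steroid-insensitive.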